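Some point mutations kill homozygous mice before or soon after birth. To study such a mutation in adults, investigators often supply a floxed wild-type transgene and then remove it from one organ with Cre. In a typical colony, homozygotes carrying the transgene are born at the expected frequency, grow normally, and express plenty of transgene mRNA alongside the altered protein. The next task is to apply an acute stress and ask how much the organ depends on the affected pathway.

Use Cre-negative heterozygous littermates carrying the transgene as controls, because they retain an endogenous wild-type allele. Analyze Cre-negative homozygotes separately, as possible partial loss-of-function mutants. Abundant mRNA may add little wild-type protein, which must also compete with the mutant form. Activity sufficient for development can therefore prove fatally inadequate under stress, and comparing homozygotes with and without Cre then understates the pathway's importance. Some transgenes may rescue fully, but accept rescued homozygotes as controls only after their signaling, injury, and survival match those of heterozygotes throughout the intended challenge.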